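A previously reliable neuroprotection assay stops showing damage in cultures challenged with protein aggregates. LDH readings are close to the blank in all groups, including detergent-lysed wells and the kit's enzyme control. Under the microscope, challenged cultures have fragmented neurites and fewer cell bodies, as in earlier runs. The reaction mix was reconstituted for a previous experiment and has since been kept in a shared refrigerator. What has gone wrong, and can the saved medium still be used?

The LDH reaction mix has most likely gone off. The kit's enzyme control failed too, which puts the fault in detection, and the microscopy suggests your aggregates are still toxic. Reconstituted mix deteriorates with refrigeration and light exposure.

Make fresh mix and test it beside the old on the enzyme control and lysed-well medium before using any precious samples. If both fail, check the wavelength (usually 490 nm for colorimetric kits), then try a new kit. Freeze spare mix in dark, single-use aliquots if the instructions allow.

Saved medium is probably usable if it has spent only a few days at 4°C, though not from wells that already received reagent. Freezing, especially at minus 20°C, loses activity. Compare against identically stored lysis controls, and if those read weakly with working reagent, quantify neuron counts and neurite fragmentation instead.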